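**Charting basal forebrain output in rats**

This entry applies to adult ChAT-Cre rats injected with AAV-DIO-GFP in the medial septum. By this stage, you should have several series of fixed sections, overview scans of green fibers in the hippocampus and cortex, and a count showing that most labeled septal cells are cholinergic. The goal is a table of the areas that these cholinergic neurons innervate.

Cre-dependent viruses can also express in cells without Cre, so a largely cholinergic injection site may still send out green axons of other types. Establish identity within each target.

1. Co-stain every candidate area for GFP and vesicular acetylcholine transporter (VAChT), because septal GABA and glutamate neurons reach many of the same places.
2. Acquire high-resolution confocal stacks and require VAChT in successive varicosities along each GFP fiber. Unrelated axons can overlap at one spot by chance.
3. Check GFP-negative cholinergic fibers at the same depth, since poor antibody penetration can mimic a negative result.
4. Calculate confirmed GFP axon length over total GFP axon length, per area and rat. Pooling could conceal one area supplied mainly by stray axons.
5. Process injected Cre-negative rats alongside. We have no dependable leak figure for this preparation, and these controls expose leak, though they cannot replace step 2.
6. Enter only verified areas in the table. Keep the rest under "unconfirmed," because faint staining can hide a true cholinergic fiber.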